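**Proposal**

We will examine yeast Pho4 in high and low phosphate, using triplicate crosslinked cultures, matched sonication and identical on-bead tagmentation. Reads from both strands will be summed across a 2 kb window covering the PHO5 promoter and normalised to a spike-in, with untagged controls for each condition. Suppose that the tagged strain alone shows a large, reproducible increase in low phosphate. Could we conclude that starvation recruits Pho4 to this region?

**Review**

I paused at the second round of cutting, since ends created after capture need not lie on opposite sides of the bound protein. Tagmentation puts both strands' starts on both sides, probably because Tn5 holds the pieces together. Had you been locating a site from those starts, I would have requested ligation to the sonicated ends.

That mixing may well occur here, but it cannot change your answer. A read counts equally whichever strand or side it occupies, and your window accommodates shoulders of several hundred bases. Tn5's sequence preference also meets the same sequence in both conditions. The proposed result would support recruitment to the region, so proceed with tagmentation and compare the normalised totals as planned.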